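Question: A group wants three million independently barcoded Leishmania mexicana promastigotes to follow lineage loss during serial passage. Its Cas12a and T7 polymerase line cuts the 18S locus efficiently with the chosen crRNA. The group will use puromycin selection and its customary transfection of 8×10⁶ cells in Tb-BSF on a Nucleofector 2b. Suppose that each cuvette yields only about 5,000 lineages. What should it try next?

Model answer: A weak guide is the obvious suspect, but this one is stated to cut efficiently.

The notable thing is that the goal has changed from getting transformants to getting very many, while the procedure has stayed the same. The number of independent events is the input multiplied by the success rate, so a procedure can work perfectly normally and still be far too small on both counts.

Here, 5,000 lineages means one per 1,600 cells, which is normal for Tb-BSF with cutting. Searching for a fault would waste time, and simple repetition would take 600 cuvettes.

The group should keep Cas12a and add the Lonza Basic Parasite Nucleofector kit. Together they give about one transfectant per 70–100 cells. The kit's roughly 20-fold contribution is an empirical finding with no established explanation. Each kit cuvette should receive 10⁸ cells in 100 µL of the supplied reagent, with 10 µg of linearized donor and 10 µg of crRNA template in another 20 µL, and one X-001 pulse. Three cuvettes should then meet the target, subject to a limiting-dilution count made before the cells multiply appreciably.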